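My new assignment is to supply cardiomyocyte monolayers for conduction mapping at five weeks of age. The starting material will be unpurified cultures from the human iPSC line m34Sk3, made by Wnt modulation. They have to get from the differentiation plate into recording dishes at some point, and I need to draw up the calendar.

The natural first move is to mature the cells and transfer them around day 25. But from day 21 onward, replating these cultures gives clusters that conduct slowly and patchily, perhaps because the cardiomyocytes have lost their ability to organise into connected pathways. Ten days of recovery would not rescue my maps. Cultures moved by day 18 conduct evenly, as do those never moved, so I can still have old cells provided I move them young. I will transfer on day 15 and let them reach day 35 in the recording dishes.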